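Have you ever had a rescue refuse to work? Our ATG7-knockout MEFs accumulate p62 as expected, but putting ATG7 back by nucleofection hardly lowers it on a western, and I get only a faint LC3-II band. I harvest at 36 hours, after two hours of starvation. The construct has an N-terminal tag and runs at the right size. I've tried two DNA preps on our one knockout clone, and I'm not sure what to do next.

Your rescue is probably working in only a minority of cells. The untransfected majority would keep their p62 and make no LC3-II, giving just this blot.

Stain for the tag, p62 and LC3 after starvation, alongside wild-type MEFs.

- If few cells are tagged, but those have LC3 puncta and less p62, delivery is limiting. Sort for cotransfected GFP or, preferably, make a retroviral or lentiviral pool. Select with puromycin (usually about 2 µg/mL, provided the knockout is not already resistant) and assay after a week.
- If most are tagged and have puncta but retain p62, the backlog needs longer to clear. Try 72 hours or the stable pool.
- If tagged cells lack puncta, the tag or a mutation may be impairing ATG7. Sequence the insert and try it untagged. If that also fails, test another knockout clone or a knockout pool.

For the next blot, compare fed and starved cells with and without 100 nM bafilomycin A1 for those two hours. Starvation also drives LC3-II degradation, so your faint band may understate the rescue. Probe for ATG5 too, since the return of the ATG12-ATG5 conjugate at about 55 kDa shows ATG7 activity without waiting for p62 to clear.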